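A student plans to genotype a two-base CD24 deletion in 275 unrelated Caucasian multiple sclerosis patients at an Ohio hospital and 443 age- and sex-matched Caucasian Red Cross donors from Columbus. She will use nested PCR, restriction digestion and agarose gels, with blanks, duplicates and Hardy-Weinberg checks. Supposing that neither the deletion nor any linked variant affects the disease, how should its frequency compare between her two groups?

If neither the deletion nor anything linked to it affects multiple sclerosis, a systematic difference between the groups could arise only from how people were sampled or how their genotypes were called.

Ancestry is the first possibility. Multiple sclerosis is commoner in people of northern European descent, and the label Caucasian does not guarantee identical backgrounds. However, the resulting bias is the difference in ancestry proportions multiplied by the difference in allele frequency between those ancestries. As a rough illustration, a ten-point imbalance in ancestry and a five-point difference in frequency would shift the comparison by only half a percentage point. With both groups recruited in Ohio, and no reason to think this allele varies unusually across Europe, a material bias is unlikely. Blood donors are also healthier than average, but that would matter only if the deletion appreciably affected eligibility to donate.

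The assay is the second possibility. CD24 has processed pseudogenes, and amplifying them, or digesting incompletely, could produce false heterozygotes. A first-round primer in the intron would exclude the intronless copies, and Hardy-Weinberg checks should expose gross miscalling. Moreover, an error shared by both groups would shift their frequencies together. Creating a difference would require the assay to behave differently in patients and donors, and nothing described suggests that it would.

The deletion should therefore have essentially the same frequency in both groups, apart from sampling variation. The comparison involves 550 patient chromosomes and 886 donor chromosomes. For an illustrative frequency of 10%, the standard error of the difference is roughly 1.6 percentage points, so the two estimates should fall within about three points of each other 95% of the time. A nominally significant difference would appear in about one such study in twenty.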